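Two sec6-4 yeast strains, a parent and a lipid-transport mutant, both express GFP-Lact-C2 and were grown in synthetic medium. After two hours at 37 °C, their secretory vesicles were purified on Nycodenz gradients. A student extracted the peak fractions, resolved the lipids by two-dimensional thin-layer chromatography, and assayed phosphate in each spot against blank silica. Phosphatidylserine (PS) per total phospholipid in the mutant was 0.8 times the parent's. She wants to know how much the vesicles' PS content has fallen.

The right calculation follows from what generates the signal. When exposed PS is estimated from Lact-C2 fluorescence, the reading contains a PS-dependent term plus a background that can be large in synthetic medium. A plain ratio then understates losses, and the signal of PS-free cho1Δ vesicles from the same medium has to be subtracted.

These cells carry the probe, but the student's numbers come from phosphate in separated lipids. Probe fluorescence never enters them.

Each PS molecule contains one phosphorus atom, so the blanked phosphate in its spot counts the PS recovered. Dividing by total phospholipid phosphate removes differences in vesicle yield:

f = PS phosphate / total phospholipid phosphate.

With no additive term left, relative content is simply f(mutant) / f(parent), which is 0.8. The PS share of vesicle phospholipid has fallen by 20%, and the ordinary comparison stands without a cho1Δ correction.

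She should calculate that ratio for each independent preparation and report its mean and uncertainty. Because extraction pools both leaflets, she should describe the result as total vesicle PS.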